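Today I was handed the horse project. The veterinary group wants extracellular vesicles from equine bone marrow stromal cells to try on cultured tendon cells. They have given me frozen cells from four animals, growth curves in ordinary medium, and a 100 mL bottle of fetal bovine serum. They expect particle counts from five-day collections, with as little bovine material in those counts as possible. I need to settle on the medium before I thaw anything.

My first thought is a 100 kDa filter, because it leaves so few particles. But these cells must keep growing for five days, and that membrane passes only about an eighth of the protein, holding back growth factors too. I could end up with viable, sluggish cultures even at 10% serum. Polyethylene glycol (PEG) should clean the serum about as well while sparing roughly half its protein, so I will start there.

I need a sterile 50% w/v stock of PEG 6000. The amount to add is the serum volume times c/(50 − c), where c is my target percentage. For 10%, I will put 20 mL into 80 mL of serum, saving the remaining serum as a reference. The mixture sits at 4°C until morning and then spins at 1,500 × g for half an hour. I keep the supernatant, sterilize it by filtration, and make medium with 5% of it.

To qualify this bottle, I will divide the percentage of particles cleared by the percentage of protein sacrificed, allowing for the added volume. Something near two would be reasonable. Should clearance fall short, I will work upward through 10–16% PEG and stop at the first adequate level, since extra polymer pulls down extra protein.

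The recipe rests on very little evidence, and I cannot assume it transfers to horses. My deciding check is therefore a five-day growth curve beside 4% untreated serum, the true equivalent after dilution.

At harvest, medium incubated without cells gets the same workup. Conditioned counts minus blank counts give me yield, while conditioned over blank indicates purity. The tendon cells will also receive that blank and PEG by itself, since my medium holds up to 0.5% PEG, with unknown effects on vesicle release, contents and uptake.

My fallback is serum diluted to 25% and spun for 18 hours at 120,000 × g, accepting a higher bovine background.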